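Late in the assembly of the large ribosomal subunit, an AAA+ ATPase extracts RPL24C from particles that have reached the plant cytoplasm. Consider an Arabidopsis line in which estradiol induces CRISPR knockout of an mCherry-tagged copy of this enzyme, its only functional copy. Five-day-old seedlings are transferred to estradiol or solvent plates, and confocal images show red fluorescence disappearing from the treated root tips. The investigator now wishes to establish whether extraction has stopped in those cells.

The outcome depends chiefly on choosing a reporter that is almost absent from the normal cytosol. RPL24C-YFP, the obvious candidate, fails this requirement: its cytosolic brightness roughly matches that of the nucleolus. When extraction stops, that signal decreases, opposite to the response familiar from yeast and human cells. More RPL24C is held on particles, but the microscope reports free and bound protein together, and their sum declines. The reason for the decline is unresolved.

A better reporter is a nucleolar factor that travels out with the particle and can return only after RPL24C has been extracted. Introduce N-terminally tagged YFP-NOG1-1 into the knockout line for this purpose. BUD20-YFP responds as well, although its behaviour is described only qualitatively.

Examine solvent-treated roots first, and replace the reporter if cytosolic and nucleolar signals are comparable. Verify shuttling by exposing seedlings to leptomycin B at 10 µg/mL, which should confine the fusion to the nucleus.

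About three days after transfer, image both sets of meristems without changing the acquisition settings. In treated roots, select cells lacking mCherry. Measure their mean cytosolic YFP intensity and subtract background. An increase over the solvent controls indicates a block. The quantity (cytosol − background)/(nucleus − background) may accompany this measurement, but cannot replace it, because it also increases when only the nucleus changes. The assay rests on limited imaging data and has no established numerical threshold, so measure several control roots to define the normal range.

Finally, demonstrate retention biochemically. This matters because the dependence of NOG1-1 on RPL24C removal is inferred from yeast, and unrelated maturation defects might produce similar images. Prepare cytosolic extracts from control callus and callus induced for six days, collect the 60S fractions from sucrose gradients, and compare them by mass spectrometry with normalization to total signal. Failed extraction should enrich RPL24C together with NOG1-1 and BUD20.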